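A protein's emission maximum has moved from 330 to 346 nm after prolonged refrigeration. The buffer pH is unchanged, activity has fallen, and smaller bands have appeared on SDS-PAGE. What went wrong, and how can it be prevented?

The protein has most likely been cleaved by a copurifying protease or microbial contamination, exposing buried tryptophans to water. Prepare a fresh batch with these changes:

1. Purify quickly in the cold with protease inhibitors, including 1 mM EDTA if the protein tolerates it.
2. Add an ion exchange or size exclusion step to remove residual protease.
3. Flash freeze aliquots in 10% glycerol and store at −80 °C, checking that one survives thawing.
4. Sterile filter working stocks and refrigerate for only a few days, with 0.02% azide if your assay allows.

To find the source, incubate fresh, filtered protein overnight at room temperature with and without inhibitors, then run a gel. Cleavage that inhibitors prevent points to a copurifying protease.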